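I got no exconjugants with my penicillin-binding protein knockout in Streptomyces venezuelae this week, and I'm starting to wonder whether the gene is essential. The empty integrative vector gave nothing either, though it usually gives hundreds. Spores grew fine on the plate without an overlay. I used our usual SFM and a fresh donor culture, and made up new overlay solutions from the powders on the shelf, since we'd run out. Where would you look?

Look at the new overlay solutions first. Your empty vector failed too, so this experiment says nothing about whether the gene is essential. Growth without the overlay shows that the spores and SFM are broadly fine, and the overlay is what you changed.

The likeliest problem is a wrong concentration or the wrong powder. Check the bottle labels, weights and dilutions, and confirm that the selective antibiotic matches the vector marker. Assuming apramycin selection, a usual overlay is 1 mL of water containing 0.5 mg nalidixic acid and 1 to 1.25 mg apramycin per plate, applied after 16 to 20 hours. Check the solvent too. Nalidixic acid is normally dissolved at 25 mg/mL in about 0.15 to 0.3 M NaOH, then diluted, so flooding with undiluted stock or much stronger alkali could kill everything. Degraded antibiotics would usually give background growth rather than empty plates.

The quickest test is to plate an existing S. venezuelae strain carrying the same resistance marker and overlay it with each new solution separately, both together, and water alone. Include borrowed, working stocks if you can. Within two or three days, you should see which solution kills a strain that ought to survive.

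If that strain survives everything, turn to the donor. Assuming it is ET12567/pUZ8002, grow it from a verified stock with kanamycin, chloramphenicol and the vector's antibiotic, harvest at an OD600 of 0.4 to 0.6, and wash twice to remove the antibiotics. Also check that the SFM received its usual 10 mM magnesium chloride, since spores will grow without it but conjugation can suffer.

Repeat both conjugations with trusted stocks, using several plates for the knockout, because homologous recombination is far less efficient than site-specific integration. Essentiality only becomes a serious possibility when the control works and you get single crossovers that never resolve to deletions. At that point, try deleting the gene with a second copy integrated elsewhere.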